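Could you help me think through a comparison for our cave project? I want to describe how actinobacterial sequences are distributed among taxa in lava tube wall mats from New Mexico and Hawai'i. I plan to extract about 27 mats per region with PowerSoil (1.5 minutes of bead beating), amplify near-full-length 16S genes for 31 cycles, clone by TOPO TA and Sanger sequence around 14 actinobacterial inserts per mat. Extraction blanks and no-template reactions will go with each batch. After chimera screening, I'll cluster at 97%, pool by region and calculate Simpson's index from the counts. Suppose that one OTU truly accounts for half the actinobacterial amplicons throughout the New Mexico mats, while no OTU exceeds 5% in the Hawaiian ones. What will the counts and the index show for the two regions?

Between the wall and the PCR tube, tough spores may escape bead beating, and primer mismatches and gene copy number will reweight the taxa. Those steps affect how well amplicons represent cells, but your 50% is already a share of amplicons. After that, chimera screening removes some sequences, and TOPO cloning should take up these similarly sized inserts without much preference. Erasing a tenfold contrast would require a severe bias against one OTU, which is unlikely.

The largest loss comes at colony picking, where nearly everything is left behind. Fourteen clones describe one mat poorly, but pooling gives about 378 per region. The standard error on a 50% share is then about 2.6 percentage points. You will miss many rare OTUs, which matters for richness, but Simpson's index sums squared proportions, so they contribute almost nothing.

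Expect the dominant New Mexico OTU to supply about 190 clones, roughly 170 to 210, averaging seven per mat. The commonest Hawaiian OTUs should have about 20 or fewer, perhaps reaching the high twenties by chance. Simpson's D will be roughly 0.25 to 0.30 in New Mexico, higher if a second OTU is also common, and about 0.05 or less in Hawai'i. As 1 − D, that is roughly 0.70 to 0.75 against 0.95 or more, correctly showing stronger dominance in New Mexico.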